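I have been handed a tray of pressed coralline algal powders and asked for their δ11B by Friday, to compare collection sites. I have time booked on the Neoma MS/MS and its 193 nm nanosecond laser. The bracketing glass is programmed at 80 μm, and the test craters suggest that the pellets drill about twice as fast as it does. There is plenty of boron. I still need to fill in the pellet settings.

My instinct is to halve the pellet spot area to balance ablated mass, but that habit belongs to older instruments. Here equal diameters give the least bias, even for fast-ablating pellets, so shrinking would only cost me precision. Nor should I widen the pellet beam alone, since that pushes δ11B up, although plasma loading predicts a drop. I will use 80 μm for both, with the same fluence, repetition rate and mode. The evidence comes from one instrument, so I will first check that a pressed reference carbonate returns its accepted value.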